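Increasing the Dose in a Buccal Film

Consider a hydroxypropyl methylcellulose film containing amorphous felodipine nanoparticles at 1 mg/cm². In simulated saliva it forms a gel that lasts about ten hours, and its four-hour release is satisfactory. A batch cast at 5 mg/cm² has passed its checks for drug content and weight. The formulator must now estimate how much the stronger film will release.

Most people would apply square-root scaling, or take the old released mass as a minimum. Both can overestimate delivery severalfold. Heavily loaded films can release fewer milligrams, probably because dissolved drug accumulates and precipitates within the persistent gel. Since this is not established for every drug, measure release at the target loading beside a low-loading control, and compare mass per area. If it falls, change first to a faster-disintegrating matrix, such as hydroxypropyl or pregelatinized starch. Another plasticizer, or an additive that helps at low loading, is unlikely to restore release.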